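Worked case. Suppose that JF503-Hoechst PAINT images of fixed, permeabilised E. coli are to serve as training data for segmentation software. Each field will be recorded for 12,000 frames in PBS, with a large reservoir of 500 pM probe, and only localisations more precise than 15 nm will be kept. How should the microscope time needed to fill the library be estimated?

Bleaching might seem to limit the yield, but the reservoir continually replaces spent probe.

The estimate really rests on a quality threshold applied in a medium chosen by default. A liquid with no role in blinking can still affect photon output, probably through the dye's environment, and therefore how many detections qualify. Here PBS gives a precision of about 18 nm, so the filter would discard much of the data and inflate the booking.

The buffer must therefore be settled first. This probe needs no switching chemistry, yet reaches about 12 nm in Tris with cysteamine (MEA). Binding durations are similar, so concern about thiol-induced dark states does not justify excluding it.

Run a pilot in fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted to pH 8.0 after the MEA is added. Check that the localisation rate is steady, count the accepted events per minute, and divide the required total by that rate.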